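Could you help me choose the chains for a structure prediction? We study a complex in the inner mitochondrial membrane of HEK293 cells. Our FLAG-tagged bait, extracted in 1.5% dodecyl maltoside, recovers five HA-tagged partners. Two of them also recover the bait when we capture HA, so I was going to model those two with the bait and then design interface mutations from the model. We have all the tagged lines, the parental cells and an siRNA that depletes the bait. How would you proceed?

Settle the chain list first, because a model missing real subunits may suggest false interfaces. Your three omitted partners could all belong. Members of a membrane complex can precipitate in only one direction, so their failure to recover the bait tells you nothing about membership.

1. Make native PAGE your main test. Extract crude membranes mildly, find conditions that give a sharp bait band, and probe each line for FLAG and HA. If the complex always disintegrates on the gel, you will need a different approach.

2. Put parental cells on both blots. Anti-HA can produce a large nonspecific band that passes for a complex.

3. Titrate the detergent before dropping any chain. Try 1.5%, 0.5%, 0.15%, 0.08% and 0.04%, following both bait and partner. Dodecyl maltoside can remove NDUFA4 from complex IV while the rest stays assembled, and yours could lose a subunit just as quietly. Move a tag to the other terminus only if the band remains absent.

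4. Repeat the pull-downs both ways with negative controls. Load about 1% of the input, 3–10% of the eluate for the captured protein, and the rest for its partner.

5. Include every partner that reproducibly co-migrates and specifically precipitates in either direction. Mark co-migration alone as provisional. Treat a partner that still only precipitates after titration as associated.

6. Use your siRNA on uncertain cases, looking for loss of the partner's native band or reduced abundance. Run native and denaturing blots, since a protein can leave the complex without being degraded.

7. Model the accepted set with and without provisional members, and favor interfaces present in both versions for mutagenesis.

The evidence behind this scheme is narrow, and labs disagree, including about how much detergent causes losses, so rely on your own dilution series and depletion results. Bear in mind that a tightly bound client could also pass these tests.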